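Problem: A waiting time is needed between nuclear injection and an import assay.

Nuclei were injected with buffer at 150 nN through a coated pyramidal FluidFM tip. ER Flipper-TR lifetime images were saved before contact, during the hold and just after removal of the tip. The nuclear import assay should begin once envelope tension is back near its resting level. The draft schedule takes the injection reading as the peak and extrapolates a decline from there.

Remedy: Set the delay from measurements made after the tip has left. The injection reading is probably not the peak. Removing a pyramid appears to deliver another stress, lifting envelope and ER lifetimes further, even when the tip has an antifouling coating. The draft schedule could therefore start the assay in cells that are still strained.

In the saved images, take the earliest lifetime after removal minus the latest during the hold, by cell and region. An increase beyond the change in both untouched cells and cells held for an equal total time points to added stress. It cannot supply a decay constant.

Preferably, move to sharpened cylinders, which disturb the ER less and avoid this increase. That matters especially if the assay involves cytoskeletal drugs, whose effects on envelope lifetime pyramids can conceal.

With either tip, fix the hold duration and retraction speed. Image immediately after removal and about five minutes later, extending the series until readings match untouched cells. Use that time as your delay, because existing evidence is too sparse to give a general value.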